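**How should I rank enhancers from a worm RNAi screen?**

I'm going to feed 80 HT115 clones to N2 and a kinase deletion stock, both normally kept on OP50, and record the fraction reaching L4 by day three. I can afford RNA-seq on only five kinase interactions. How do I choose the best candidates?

**Best answer:** First time both strains from egg to mid-L4 on OP50 and your empty-vector HT115 plates, or you risk ranking interactions with an unlisted mutation. RB2355, for instance, slows severely on HT115 without RNAi because of *chca-1*, not its advertised *lev-1* deletion. OP50 largely hides this, and even 1% lessens it, so keep HT115 pure.

If HT115 adds delay, test an independent kinase null and genotyped outcrossed lines there, and switch to a kinase mutant that grows normally if you find one. Then rank clones by their extra effect in the mutant, relative to each strain's empty-vector control, and sequence the top five that repeat with a second allele.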